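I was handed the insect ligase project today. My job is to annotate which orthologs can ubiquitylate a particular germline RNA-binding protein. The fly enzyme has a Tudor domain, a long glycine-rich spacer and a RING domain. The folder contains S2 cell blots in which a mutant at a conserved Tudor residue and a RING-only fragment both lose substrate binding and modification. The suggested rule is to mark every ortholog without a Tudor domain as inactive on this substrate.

That rule assumes the domain is necessary, and neither construct establishes this. The mutated domain could be obstructing an otherwise competent enzyme, and the fragment also lost the spacer.

Before annotating, I will remove only the Tudor fold, leave the spacer whole, and compare binding and ubiquitylation with wild type at similar expression, using empty vector and dead RING for background. If it works, I will drop the rule and test a naturally Tudor-free ortholog. If it fails, I need other boundaries and a folding check before relying on it.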